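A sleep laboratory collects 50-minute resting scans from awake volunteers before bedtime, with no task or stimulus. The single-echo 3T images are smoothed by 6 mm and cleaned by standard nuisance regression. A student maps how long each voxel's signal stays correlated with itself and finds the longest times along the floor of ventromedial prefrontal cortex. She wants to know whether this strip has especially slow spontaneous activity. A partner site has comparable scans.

**Wouldn't poor signal only shorten these times?**

No. Near the sinuses, noise can be slow, prolonging autocorrelation and imitating slow neural activity.

**What should she check first?**

She should plot decay time against temporal signal-to-noise ratio (tSNR), each voxel's original mean divided by its temporal standard deviation. A strong negative relationship is likely, but evidence is mixed.

**What would support her interpretation?**

She should regress decay time on tSNR within each site, then correlate the residual maps. Agreement shows reproducible structure beyond tSNR, although anatomical artifacts can also replicate.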